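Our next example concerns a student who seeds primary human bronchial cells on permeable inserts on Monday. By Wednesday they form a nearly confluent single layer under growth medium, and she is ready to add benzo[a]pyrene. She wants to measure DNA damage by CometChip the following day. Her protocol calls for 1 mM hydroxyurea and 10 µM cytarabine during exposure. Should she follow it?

Yes, she should. Remember when that mixture causes trouble. Once bronchial cells have differentiated at the air-liquid interface, it raises damage even in vehicle controls, so we titrate down around 0.25 mM hydroxyurea and 2.5 µM cytarabine. But her cells have spent just two days on the membrane, covered in medium. They are still an undifferentiated monolayer, and bronchial monolayers tolerate the usual strength. She keeps her recipe, runs the exposure with and without inhibitors, and compares each arm with its own vehicle control.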